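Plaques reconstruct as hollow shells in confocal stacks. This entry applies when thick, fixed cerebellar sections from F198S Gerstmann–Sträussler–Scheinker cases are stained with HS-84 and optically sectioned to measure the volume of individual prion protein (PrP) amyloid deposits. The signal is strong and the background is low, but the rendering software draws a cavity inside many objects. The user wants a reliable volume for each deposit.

The usual first move is to apply "fill holes", but that adds the shell to your measurement. The cavity may be the actual PrP amyloid: HS-84 can leave F198S cores unlit while staining surrounding material, probably amyloid-β (Aβ), even in tau-free tissue. Check adjacent sections with thioflavin S and a mid-region PrP antibody, and run a known HS-84-positive control. If the centres prove to be cores, measure them in thioflavin S stacks, excluding Aβ rims. Evidence for the shell's identity is indirect, so double-label it for Aβ.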